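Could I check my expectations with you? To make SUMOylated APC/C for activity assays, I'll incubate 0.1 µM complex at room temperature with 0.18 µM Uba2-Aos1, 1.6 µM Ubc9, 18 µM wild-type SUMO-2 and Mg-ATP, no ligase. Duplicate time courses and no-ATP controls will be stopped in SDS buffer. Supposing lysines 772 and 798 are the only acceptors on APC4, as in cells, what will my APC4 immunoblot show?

Leaving out the ligase is reasonable, because Ubc9 recognises accessible consensus sites directly, and 1.6 µM is a useful concentration for that. Your 18 µM SUMO-2 is also a 90-fold excess over the 0.2 µM of acceptor sites, so the supply should comfortably support modification of both lysines.

The complication worth considering is that wild-type SUMO-2 can itself be modified, mainly at lysine 11. A two-SUMO chain on one APC4 lysine would migrate much like single SUMOs on both. To change the reading, however, chain extension would have to compete well with modification of the second APC4 site. Without a ligase, extension is generally slower than modification of a good substrate site, and free SUMO outnumbers APC4-bound SUMO by roughly a hundredfold or more as a chain acceptor. Most early chains should therefore form on free SUMO and be invisible to your APC4 antibody. Some will later be transferred to APC4 or grow on it, but I would expect these to be a minority until incubation is prolonged.

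Your blot should show unmodified APC4, near 90 to 100 kDa, giving way to two main slower bands, each step adding roughly 15 to 20 kDa in apparent mass. The singly modified form will appear first, followed by the doubly modified form, which should strengthen as the starting band fades. The single form could resolve as a close doublet, since attachment position can affect mobility. Faint higher bands may appear late and would indicate chains, without implying a third APC4 acceptor. The no-ATP controls should remain unshifted.

For the activity assays, take the earliest time that gives good conversion with little material above the second shifted band. If you later need to establish the linkage explicitly, that band should persist with SUMO-2 K11R and largely disappear with either single APC4 lysine mutant.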